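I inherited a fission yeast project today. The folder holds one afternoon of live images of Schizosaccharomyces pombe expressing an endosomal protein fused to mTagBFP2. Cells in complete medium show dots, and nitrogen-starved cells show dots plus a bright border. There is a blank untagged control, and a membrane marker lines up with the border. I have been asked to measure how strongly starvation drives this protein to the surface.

Before measuring the shift, I need to know whether it survives a change of tag. In budding yeast, mTagBFP2 fusions often appear at the plasma membrane spuriously, and the same construct can look normal on another day. That knowledge is qualitative and does not cover fission yeast or starvation. I cannot assume my border is false, but I have good reason to test it.

Nothing in the folder does that. A fusion misplaced by its tag would still be brighter than untagged cells and would still match the membrane marker. Counting more cells from that afternoon would not help either.

So I need a GFP fusion that matches in promoter, linker, tagged end and copy number. I will image both strains, fed and starved, side by side on at least three days, recording each day's proportion of bordered cells separately.

If starvation repeatedly produces green borders too, I can report movement and quantify it. If only blue borders appear, I will record a probable tag artifact. For now, my update will call the border unverified and explain why.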